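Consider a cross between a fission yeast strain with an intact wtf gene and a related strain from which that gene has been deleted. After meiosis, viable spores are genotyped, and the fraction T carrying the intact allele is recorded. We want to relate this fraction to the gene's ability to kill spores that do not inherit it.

Meiosis produces both classes equally, and driver-bearing spores survive. Let k be the fraction of unprotected spores killed, and p the fraction of driver-free spores inheriting a fully effective suppressor. For each driver-bearing spore, 1 − k(1 − p) driver-free spores survive, so

T = 1/[2 − k(1 − p)].

With recombination fraction r, estimated among driver-bearing spores, p is r if only the driver parent has the suppressor, 1 − r if only the deletion parent does, and 1 if both do. Complete killing therefore gives two-thirds transmission with an unlinked heterozygous suppressor, and one-half with a homozygous one.

The obvious estimate, k = 2 − 1/T, requires p = 0. Common ancestry cannot establish this, because gene conversion during routine crosses can turn a paralog into a suppressor, at an unknown frequency. Before mating, therefore, Sanger-sequence the closest paralogs in both actual parents, especially antidote-only ones, using unique flanking primers. Align the complete genes with the reference and driver to find copied tracts or altered repeats. Delete suspects from both parents and compare crosses to confirm suppression. This screen will not detect unrelated suppressors.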